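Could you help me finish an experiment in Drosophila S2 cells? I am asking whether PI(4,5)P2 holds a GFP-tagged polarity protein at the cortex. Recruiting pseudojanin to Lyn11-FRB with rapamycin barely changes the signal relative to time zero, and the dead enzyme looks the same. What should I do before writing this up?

Most people would add more cells, but that cannot reveal whether Lyn11-FRB displaced the protein beforehand. Both groups carry it, and dividing by time zero erases the loss.

Image the protein with and without the anchor at matched expression. Compare unnormalized 100 × M/(M + C), using mean membrane (M) and cytosolic (C) intensities. A drop toward free GFP means little remained to release. Evidence for this comes from one protein, so check yours.

Then omit the anchor and express constitutively active or inactive 5-phosphatase IV for about 14 hours, confirming depletion separately. Loss only with active enzyme supports dependence, perhaps indirect.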